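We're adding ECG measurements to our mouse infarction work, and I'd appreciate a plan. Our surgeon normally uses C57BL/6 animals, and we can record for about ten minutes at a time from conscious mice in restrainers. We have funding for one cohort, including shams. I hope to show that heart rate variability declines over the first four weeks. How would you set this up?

Most people would keep their usual C57BL/6 mice, but restraint leaves that strain with so little variability that even extensive infarction may not register. You could spend your only cohort on a false negative.

Buy an F1 cross with 129, such as B6129SF1/J, using both sexes at three to six months. Expect baseline SDRR about four times higher and RMSSD about three times higher, with room for each to drop by 60–80%. Avoid pure 129 mice, which are prone to ventricular rupture. Even hybrids lose about half their number after infarction, so purchase two females or 2.5 males for each survivor required.

Published findings are not uniform, so test the choice before anyone operates. Put the hybrids and a handful of your usual mice through identical acclimatisation and recording. If the hybrids aren't severalfold more variable, reconsider. If they are, use their spread to power for a conservative effect.

Compare infarcts with shams at 3, 7, 14 and 28 days. This advice concerns variability, so your remodelling work need not change strain.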